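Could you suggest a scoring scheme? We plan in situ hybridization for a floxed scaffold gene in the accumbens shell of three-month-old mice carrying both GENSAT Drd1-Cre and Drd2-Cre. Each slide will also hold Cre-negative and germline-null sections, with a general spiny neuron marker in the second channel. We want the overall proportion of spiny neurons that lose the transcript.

Whenever a marker's promoter drives a permanent deletion, I ask whether it reaches cells outside its nominal class. That misleads you if you treat those cells as untouched. Drd1-Cre can indeed remove a floxed mRNA from most shell D2 neurons, possibly by acting during development.

But your mice carry both drivers, so you are assuming no spared class. A D2 neuron lacking the transcript counts the same whichever driver was responsible.

Score the spiny neurons as one pool, without subtype probes or single-driver groups. Set thresholds on your control sections, count blind, and calculate loss from the positive fractions as 1 − (conditional − null) / (Cre-negative − null).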